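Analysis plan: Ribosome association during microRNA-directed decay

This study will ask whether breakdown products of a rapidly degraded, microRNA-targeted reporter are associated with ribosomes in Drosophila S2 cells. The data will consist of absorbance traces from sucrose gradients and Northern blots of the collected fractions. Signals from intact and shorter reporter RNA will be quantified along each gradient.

**Primary condition.** Cells will receive actinomycin D (5 µg/mL) for approximately one reporter half-life, followed by emetine (100 µg/mL) for ten minutes. Emetine alone leaves fragments faint, so a blank result under that condition will not count as absence. Prior shutoff makes them prominent for one such reporter, although the schedule is not a demonstrated optimum.

**Measurement.** We will divide fragment signal by full-length signal in polysomal fractions, comparing samples on one blot. Species detected by a 3′ coding-region probe but not a 5′ probe will be classed as lacking their 5′ ends. A mutant-site reporter is expected to yield far fewer. These ratios will not be presented as steady-state values.

**Controls.** Emetine's contribution is undetermined. We will therefore cross actinomycin D or vehicle with emetine given for the final ten minutes or only at rapid, cold lysis, confirming that polysomes survive. Fragments requiring the incubation will be called emetine-dependent, without choosing between creation and preservation.

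**Decision.** Clear fragments with vehicle will lead us to drop shutoff. Otherwise, we will retain it if it reproducibly increases the ratio.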